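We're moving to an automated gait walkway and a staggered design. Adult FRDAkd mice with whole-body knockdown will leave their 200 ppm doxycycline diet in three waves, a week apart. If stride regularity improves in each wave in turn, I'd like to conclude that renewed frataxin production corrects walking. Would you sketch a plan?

Every wave loses the drug and the knockdown together, so staggering cannot separate them. Movement in these mice can improve while brain, heart and muscle remain severely frataxin-deficient. Findings vary among labs, so blot each affected tissue when gait first improves, alongside wild-type and continuously induced controls.

Add a wave that stays on doxycycline and receives either shRNA-resistant frataxin or empty vector. Start intravenous AAV8 at 0.5–1 × 10^14 vg/kg, because high doses kill these mice. Compare expression and gait with the withdrawal waves, and base your frataxin claim on the transgene beating empty vector.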